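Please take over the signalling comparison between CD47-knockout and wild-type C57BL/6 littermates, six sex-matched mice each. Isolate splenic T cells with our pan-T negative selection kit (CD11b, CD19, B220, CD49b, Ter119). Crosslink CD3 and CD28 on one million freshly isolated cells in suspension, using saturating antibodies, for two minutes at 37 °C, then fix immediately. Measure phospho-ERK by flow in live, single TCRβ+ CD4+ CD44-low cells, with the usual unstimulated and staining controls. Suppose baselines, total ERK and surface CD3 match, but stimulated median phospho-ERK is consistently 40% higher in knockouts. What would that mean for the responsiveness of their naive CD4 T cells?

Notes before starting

I need to know whether anything besides the T cells' own state could produce a 40% difference. CD47 loss can change splenic composition, particularly dendritic cells, and this cocktail has no CD11c antibody, so the two preparations might carry different contaminants. However, CD11b depletion should remove most SIRPα-rich myeloid cells. A few percent of leftovers, in suspension for two minutes, would contact too few T cells to move the median that far, and my gate excludes them from the measurement itself.

Could different purity change the effective antibody dose? A million cells with something like a hundred thousand binding sites each present about a hundred billion sites, while even one microgram of IgG contains four trillion molecules. With saturating antibodies and matched surface CD3, modest differences in T cell number will not alter occupancy. Matching total ERK and baselines also argues against more substrate or a higher starting signal.

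A changed share of memory cells would matter in a lysate, but I am comparing CD44-low CD4 cells directly. Within that gate, ERK activation can be switch-like, so a higher median could mean that more cells have responded by two minutes or that each gives more signal. The histograms I will already have should show which. Either counts as a stronger early response, although one time point says little about duration or later proliferation.

That leaves the cells' history. These are whole-animal knockouts, so their T cells matured among altered neighbours and may have been tuned differently. This bears on why they respond more, but a difference carried into a purified, fresh preparation is still a property of those cells. Six sex-matched littermates per group, shifting consistently, make chance an unattractive explanation.

I will run the protocol as written. Given that outcome, I would be fairly confident that naive CD4 T cells from the knockouts are more responsive to CD3/CD28 crosslinking at the level of early ERK phosphorylation, whether CD47 acts directly or through their development.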